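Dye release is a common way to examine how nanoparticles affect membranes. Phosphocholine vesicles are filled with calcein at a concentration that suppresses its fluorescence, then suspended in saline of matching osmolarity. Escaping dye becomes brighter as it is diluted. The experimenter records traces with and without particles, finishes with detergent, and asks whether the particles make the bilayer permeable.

The saline can decide the answer. Citrate-stabilised gold can cause rapid release in 100 mM NaCl, yet binds and bends these membranes with negligible leakage in low salt. A flat saline blank cannot expose an effect that requires both salt and particles.

Repeat the assay with sucrose replacing NaCl at equal osmolarity. Hold the vesicle batch, dose, buffer and pH constant, and give each medium its own blank. Describe release confined to saline as salt-dependent. Release in both media shows that added salt is unnecessary. Other particles need their own comparison.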